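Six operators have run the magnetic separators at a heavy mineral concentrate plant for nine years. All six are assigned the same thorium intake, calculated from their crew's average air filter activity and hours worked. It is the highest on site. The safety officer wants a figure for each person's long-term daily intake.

These figures arise by multiplying sampled concentration by assumed air volume, so missed coarse dust, personal differences and heavier breathing compound, potentially understating intake severalfold. Verify all three.

Body thorium instead follows actual intake I. A urine or lung measurement equals background plus I × m, where m is the ICRP slow-absorption prediction for nine years at 1 Bq/day. Hence I = (measurement − background)/m.

Where the signal is detectable, measure each operator repeatedly, taking background from unexposed controls. Because m depends on assumptions, vary them. Compare with the nine-year air estimate, and reassess anyone whose results persistently disagree.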